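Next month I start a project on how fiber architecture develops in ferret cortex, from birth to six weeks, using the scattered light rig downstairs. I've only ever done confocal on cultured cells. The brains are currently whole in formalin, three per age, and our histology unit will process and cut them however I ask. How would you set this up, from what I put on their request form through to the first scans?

I'd use paraffin sections and scan them with the wax still in. Scattering depends on refractive index differences, which wax probably increases around unmyelinated fibers. Dewaxing can drop gray matter into the noise, and staining only partly restores it. The benefit is uncertain in developing ferret, so pilot one newborn and one six-week brain, scanning the same sections before dewaxing and after staining.

On the form, request:

- Identical processing where size allows, with fixation times recorded and larger brains cut into 4 mm slabs.
- Coronal 10 µm sections on charged slides, five consecutive every 500 µm, with left and right marked.
- "Dry below the wax's melting point. Return in wax, unstained, without coverslips."
- After scanning, one Nissl and one Luxol fast blue per set, coverslipped with the same mountant, leaving three unstained spares.

The rig lights the section obliquely from successive directions, and fibers scatter mainly perpendicular to their length. Have its owner help you start with 24 angles, roughly 45° incidence, and dark and diffuser reference images. Waxed sections are very bright, so set exposure on them and fix it across angles without saturating. Check that the six-week corpus callosum gives two peaks 180° apart and the expected orientation, then check cortex at both ages for orientations that recur in adjacent sections. Compare ages at the same preparation stage.

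Early orientations may reflect radial glia and dendrites as well as axons, so stain spares for vimentin and neurofilament. If the signal is too weak, try 50 to 60 µm frozen sections, keeping one hemisphere of each pilot brain out of wax for this. Photograph every brain before slicing, because folding makes matching levels across ages difficult.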